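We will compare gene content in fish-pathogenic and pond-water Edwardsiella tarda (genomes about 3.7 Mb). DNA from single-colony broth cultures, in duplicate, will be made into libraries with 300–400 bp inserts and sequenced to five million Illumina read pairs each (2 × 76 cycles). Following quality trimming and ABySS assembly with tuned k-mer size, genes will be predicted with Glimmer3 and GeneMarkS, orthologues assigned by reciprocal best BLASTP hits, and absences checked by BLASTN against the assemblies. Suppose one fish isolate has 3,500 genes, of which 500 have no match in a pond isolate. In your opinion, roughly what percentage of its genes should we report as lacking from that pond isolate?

The main question is whether gaps in the pond isolate's draft assembly could make hundreds of genes appear absent. Five million pairs of 76-base reads provide 760 Mb, or roughly 200-fold coverage of a 3.7 Mb genome before trimming. At that depth, almost all single-copy sequence should assemble. Breaks will fall mainly in repeats longer than the inserts, such as rRNA operons and insertion sequences, which account for few distinct protein-coding genes.

The BLASTN check also recovers genes that were split across contigs, missed by the predictors or left unpaired by reciprocal best hits, and the duplicate cultures guard against a poor library. Even if a few dozen absences were mistaken, the estimate would move by only about one percentage point. A difference of several hundred genes is also biologically reasonable, given prophages, plasmids and genomic islands.

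The calculation is therefore 500 divided by 3,500. Report that about 14% of the fish isolate's predicted genes are lacking from that pond isolate.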